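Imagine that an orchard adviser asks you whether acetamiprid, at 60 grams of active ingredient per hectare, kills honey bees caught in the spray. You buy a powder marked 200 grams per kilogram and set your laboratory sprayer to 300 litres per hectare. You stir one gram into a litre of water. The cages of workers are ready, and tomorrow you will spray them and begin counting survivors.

Which of those numbers did nobody in your laboratory measure? It is the 200. Suppose the powder really holds 150. Your bees receive 45 grams per hectare, and you reassure the adviser about a rate you never tested. An overstrength powder would exaggerate toxicity instead. Perfect weighing catches neither.

Gaps of around a tenth are unsurprising, and a quarter or more is possible. Those sizes rest on limited evidence, so you cannot borrow a correction factor. You have to test your packet.

Send three representative portions for validated chromatography against a certified standard, and check recovery and agreement. Multiply your planned mass by labelled content over measured content. In our example, one gram becomes 1.33 grams.

Next, sample each stirred solution as it enters the sprayer, and analyse that too. Weigh sprayed discs before, during and after the run, remembering that one microlitre per square centimetre is 100 litres per hectare. Finally, multiply measured grams per litre by measured litres per hectare. Check that the answer reaches 60 before advising anyone.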